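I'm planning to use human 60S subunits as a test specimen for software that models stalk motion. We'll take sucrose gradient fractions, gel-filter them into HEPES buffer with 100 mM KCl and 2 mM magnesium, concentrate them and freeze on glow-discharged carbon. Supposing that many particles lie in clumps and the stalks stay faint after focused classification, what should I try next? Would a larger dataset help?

Look back to the step where the particles' surroundings change completely. A thorough cleanup removes helpful substances along with unwanted ones, and a complex left unprotected may be damaged on a membrane or at the surface of a thin film. Protruding parts would be especially vulnerable.

Your column removes sucrose, without which free 60S subunits can aggregate and denature even on carbon, although the mechanism is unsettled. That could explain both symptoms. More images would sample the same damage, and your software might report it as native motion.

I would make a new preparation that keeps sucrose during both concentration and freezing. Skip the column, and dilute the pool once, sixfold, to 12% sucrose and 90–100 mM KCl. For each solute, the diluent needs (6 × target − pool)/5. Concentrate to about 2 µM, then dilute tenfold into sucrose-free buffer, leaving 1.2%. Apply 4 µL to the carbon at 4 °C, wait 40 seconds, blot and plunge.

The evidence for that exact level is thin, so screen either side of it for clumping and contrast. Expect the L1 stalk to remain somewhat blurred, and see how much density the sucrose restores before treating the remainder as motion for your software to explain.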